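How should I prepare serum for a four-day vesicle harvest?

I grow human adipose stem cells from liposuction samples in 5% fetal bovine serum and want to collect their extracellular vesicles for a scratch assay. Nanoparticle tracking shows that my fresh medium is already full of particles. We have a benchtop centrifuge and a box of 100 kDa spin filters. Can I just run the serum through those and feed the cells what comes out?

Best answer: Those filters also hold back most serum protein, including growth factors. Cells can divide slowly while looking viable, even if you double the serum to 10%.

Use polyethylene glycol (PEG), which clears particles about equally well and leaves roughly four times the protein. Mix 10 mL of sterile 50% w/v PEG 6000 into 40 mL of serum, leave it overnight at 4°C, and spin at 1,500 × g for 30 minutes. Sterile-filter the supernatant and use it at 5%. The evidence is limited, so compare four-day cell counts against untreated serum.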